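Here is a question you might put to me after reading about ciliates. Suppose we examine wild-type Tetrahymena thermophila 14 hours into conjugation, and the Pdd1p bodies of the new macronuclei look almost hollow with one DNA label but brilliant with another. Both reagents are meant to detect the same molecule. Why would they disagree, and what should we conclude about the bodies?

They do disagree, and the cause is unresolved. DAPI stains these bodies feebly, whereas an anti-DNA antibody stains them intensely. DNA is certainly there, and in situ hybridization finds the eliminated element Tlr1 inside them at this hour.

Perhaps the DNA is densely packed but in a state that binds DAPI badly. Alternatively, the antibody may respond disproportionately to DNA that becomes cut or exposed during elimination. Neither account has been proved. You may want to blame DAPI's preference for AT-rich DNA, but that is a further guess, and it gives you no grounds for predicting how Hoechst or propidium iodide would behave.

Fortunately, we can choose a procedure without settling the mechanism. Find the bodies through Pdd1p, and test for DNA with the antibody. Make sure that DNase abolishes the signal and that withholding the antibody does too. Add Tlr1 hybridization as a second line of evidence. Then leave concentration out of your claims, and report DNA-containing bodies that stain weakly with one reagent and strongly with the other.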